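Soft agar assays are meant to reveal whether a change, such as losing p53, lets cells grow unanchored. With continuous growth supplements, though, engineered mammary cells can form colonies anyway. A three-day withdrawal uncovers p53's restraint, possibly by stressing them.

I also read that splicing inhibitors stop cells from gathering RNA and protein into stress granules. Nobody can see that in comfortable cultures, where controls scarcely have any. Both comparisons need a control that has been provoked into using the function.

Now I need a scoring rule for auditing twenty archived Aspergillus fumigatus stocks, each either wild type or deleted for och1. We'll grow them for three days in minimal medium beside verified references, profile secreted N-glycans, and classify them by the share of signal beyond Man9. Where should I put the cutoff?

I'm treating absent output in one simple environment as absent ability, which fails if nothing there elicits it. My wild-type reference would resemble those unprovoked controls, and I'd misfile intact stocks as deletions. No cutoff fixes that.

Here the answer happens to be richer broth instead of hardship. Wild type makes detectable Och1-dependent glycans in Sabouraud but not in minimal medium, probably through altered expression. I'll first compare the references in both media at 37 °C, with uninoculated blanks and a constitutive och1 strain to show what active enzyme produces. Then I'll grow every stock in that same Sabouraud batch, placing the cutoff between the replicated reference ranges, provided that they separate.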